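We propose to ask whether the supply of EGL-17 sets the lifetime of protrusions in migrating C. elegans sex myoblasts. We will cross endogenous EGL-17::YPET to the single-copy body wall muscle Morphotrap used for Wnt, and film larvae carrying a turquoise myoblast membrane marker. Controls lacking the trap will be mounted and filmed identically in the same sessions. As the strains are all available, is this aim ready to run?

Immobilisation and illumination can disturb protrusions, but your identically handled controls allow for that.

My concern is that the manipulation was validated on one molecule and is being applied to another because they share a handle. A shared handle doesn't ensure that the second molecule is caught, and when it isn't, treated and control groups agree for a trivial reason. Your two sets of movies would probably look alike, and you would report that protrusion lifetime is insensitive to a ligand that you had never been shown to reduce.

The aim isn't ready, because this particular pairing is known to fail. Muscle Morphotrap captures no visible EGL-17::YPET and leaves the myoblasts correctly positioned, despite the compatible tag. The reason is unknown.

Replace it with the ligand's own receptor, as a single safe-harbour copy of Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH. The isoform must be 5A, since 5B serves the other FGF, LET-756. Before filming, confirm by spinning disk that ligand appears on muscles near the source only when the sink is present. Capture is established for the mNeonGreen fusion, so yours needs this check. Depletion is partial, and only about half the myoblasts end up misplaced, so don't treat genotype as proof of ligand loss. Quantify ligand within the outlines of correctly positioned cells in stage-matched sink and control animals, and relate your protrusion data to that measured reduction.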